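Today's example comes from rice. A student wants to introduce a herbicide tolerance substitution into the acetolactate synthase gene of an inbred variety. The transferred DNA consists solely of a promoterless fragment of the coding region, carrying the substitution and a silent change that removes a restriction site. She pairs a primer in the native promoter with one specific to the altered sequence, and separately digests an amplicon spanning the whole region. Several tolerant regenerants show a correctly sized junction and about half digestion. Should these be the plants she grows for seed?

There are experiments in which this pattern deserves little trust. When a donor carries the target's promoter, perhaps driving a marker, it can recombine with itself and take a convincing junction to a random location. If a nuclease is also cutting the target, we favour plants whose amplicon fully resists digestion, because losing both sites probably signals strong, early cutting.

Now look at what she transferred. It is a coding fragment and nothing else. It has no promoter from which to build that junction, and it encodes no nuclease whose activity the digest could report. Replacement of one allele is what we expect, and that gives half digestion. So yes, she should advance these plants in the usual way.

First, she confirms on the construct map that her promoter primer has no binding site. Second, she runs the digest beside the starting variety, which must cut completely, and divides cut signal by total signal. She keeps the junction-positive plants that score near 50%.

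Third, she selfs each one and genotypes about twelve offspring. For a nonchimeric heterozygote, the chance of at least one replacement homozygote among n offspring is 1 − 0.75^n, which is 97% for twelve. If a parent seems chimeric, she sows more.

Fourth, she uses a PCR specific to the original allele to find seedlings that lack it but retain the junction. She sequences their spanning product to make sure that only the donor-derived allele remains. This routine check also catches ectopic targeting, in which the donor copies flanking sequence from the target and then integrates elsewhere. A junction that segregates independently of the target is not at the target.

Finally, she checks both ends by DNA blotting and long-range PCR, as she would for any replacement line.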